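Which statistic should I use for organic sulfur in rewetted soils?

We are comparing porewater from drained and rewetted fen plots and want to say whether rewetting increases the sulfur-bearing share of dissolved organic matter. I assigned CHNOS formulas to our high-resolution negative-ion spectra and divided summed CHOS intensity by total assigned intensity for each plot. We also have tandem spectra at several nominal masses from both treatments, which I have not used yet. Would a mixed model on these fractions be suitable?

It may be, but first check that the numerator represents sulfur compounds. A well-shaped CHOS peak can include unresolved ions containing phosphorus, chlorine or fluorine. Your sum credits all of that intensity to sulfur, so a treatment difference in those ions could look like a sulfur effect.

Recalibrate your tandem spectra on CO₂ and H₂O losses, keeping peaks without formulas. Take every measured difference between singly charged precursors and products in each window. Match these to a broad negative-mode loss library containing P, Cl and F, beginning at ±0.2 mDa. Leave subformula filtering off, since it would remove all the contradictory evidence.

If such losses recur on a CHOS precursor more often than decoys do, and persist as you vary the tolerance, flag it and reassign with the extra elements. Look for confirmation from ³⁷Cl (+1.9970 Da) or higher resolution. A ³⁴S partner does not show purity.

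Then fit your model with and without the flagged peaks. Treat this as a sensitivity check, because matches do not measure the hidden share of signal, whose typical size is unknown. State that unfragmented masses remain untested.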